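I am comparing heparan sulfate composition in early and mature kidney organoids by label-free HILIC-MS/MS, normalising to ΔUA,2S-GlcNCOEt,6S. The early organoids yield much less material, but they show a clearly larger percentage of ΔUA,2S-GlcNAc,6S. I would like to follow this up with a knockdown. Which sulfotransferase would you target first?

Check that the enrichment is real before choosing. Your internal standard closely resembles that disaccharide and can add a constant background, inflating its percentage in smaller samples. Inject replicate blanks containing only the standard, and dilute a mature digest to the early samples' level with the spike unchanged. A blank peak and a rising percentage point to background. Subtract the mean blank analyte-to-standard ratio from both sample and calibrant ratios, mark signals indistinguishable from the blank as not detected, and recalculate the composition. Pursue a knockdown only if the difference survives.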